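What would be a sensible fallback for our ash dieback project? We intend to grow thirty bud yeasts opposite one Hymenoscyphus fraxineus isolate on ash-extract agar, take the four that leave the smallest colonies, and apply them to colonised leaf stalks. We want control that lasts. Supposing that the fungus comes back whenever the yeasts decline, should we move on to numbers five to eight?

Best answer: That list would be ordered by performance while the opponent is present, and you want an effect that outlasts it. Restricted growth during exposure can't tell you what happens on release. The most tightly restrained organism may be perfectly viable, while one that grew fairly freely may since have died.

On agar, the yeasts that kill H. fraxineus aren't reliably its best inhibitors, perhaps because they lyse mycelium that has already spread. Number twenty could be as good a prospect as number five, so working downwards could waste a season.

Go back to all thirty and select on survival too. Set up triplicates against at least two pathogen strains, because a yeast lethal to one can leave another almost untouched. Alongside pathogen-only plates, run a non-antagonistic isolate, so that you don't credit candidates for the effect of mere proximity.

Record inhibition before the controls reach the rim, then subculture a standard plug of pathogen from every plate, avoiding the yeast. Give the plugs roughly a fortnight on fresh medium and compare new growth with the controls, treating any that sprout yeast as unresolved. Killers aren't proven to protect plants better, so return to your stalks with both the yeasts that stop regrowth and the best reversible inhibitors.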